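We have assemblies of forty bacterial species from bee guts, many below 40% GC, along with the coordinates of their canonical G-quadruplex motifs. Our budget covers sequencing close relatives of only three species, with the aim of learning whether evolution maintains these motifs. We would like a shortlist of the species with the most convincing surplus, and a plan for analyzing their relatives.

The chance of a motif rises much faster than guanine content does, because four guanine runs must occur close together. Write f(g) for the motif rate at guanine fraction g on one strand. A genome is a series of neighborhoods, so its expected count is the sum of each neighborhood's length times f(g), over both strands. Since f curves upward, this exceeds total length times f(mean g) when composition varies.

Genome-wide shuffling approximates the smaller quantity. Low-GC genomes often have G-rich patches spanning a kilobase or more, so a shortlist built that way could simply pick your patchiest species. Preserving longer words does not itself retain patches, and length × (GC/2)^12 is also unreliable. The expectation must be built locally.

1. Shuffle each non-overlapping 1-kb window, preserving dinucleotides, and reassemble in order. Make about 1,000 replicates. This null determines the shortlist.

2. Repeat with whole contigs as a baseline and with 200-bp windows for sensitivity. The best scale is unsettled, and narrow windows may hide real signal because motifs supply their own guanines.

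3. Scan both strands identically throughout. With observed count O, null mean E, and k of N replicates reaching O, report O, E, p = (k + 1)/(N + 1), and log2((O + 0.5)/(E + 0.5)). Expect many baseline positives, perhaps most, to drop out locally.

4. Mask the motifs and measure the density of runs of at least three guanines in 200-bp bins out to 1 kb. Flanks above the genome average expose an inadequate baseline.

5. Recount with recurring motif sequences included only once. Rank species whose excess survives by their local log ratio.

6. For those chosen, align orthologous regions from relatives. Ask whether guanine runs inside motifs remain intact more often than other guanine runs in the same regions.

Only that last comparison addresses selection, and none of these steps demonstrates folding in cells.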